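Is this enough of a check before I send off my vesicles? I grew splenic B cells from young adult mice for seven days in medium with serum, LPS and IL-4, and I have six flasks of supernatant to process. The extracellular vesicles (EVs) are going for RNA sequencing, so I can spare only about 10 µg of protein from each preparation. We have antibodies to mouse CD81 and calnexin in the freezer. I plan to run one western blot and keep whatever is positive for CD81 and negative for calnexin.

A hasty answer would send you off to buy a CD9 antibody, and would be wrong to call CD81 unsuitable here. That worry belongs to mouse splenic B cells grown for seven days in IL-4 alone. Their EVs give a dependable CD9 band but no dependable CD81 or CD63 band, so requiring CD81 can reject real vesicles. All your flasks contain LPS, and with LPS present the CD81 signal is strong. Go ahead as planned.

1. Clear the supernatant at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the liquid each time. Collect the EVs at 118,000 × g for 70 minutes.
2. Take cell-free complete medium through the same spins, so you can see what the serum contributes.
3. Try your antibody on a pilot preparation. The expected marker pattern rests on limited, qualitative evidence, and this confirms it with your own reagents.
4. Run about 10 µg of each preparation in non-reducing SDS buffer, alongside the medium control and a B-cell lysate. After transfer, check the loading with Ponceau stain.
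5. Cut the membrane near 50 kDa. Probe the bottom for CD81, which runs in the region of 20–26 kDa, and the top for calnexin, which runs at about 90 kDa and indicates cell debris.
6. Keep preparations with CD81 clearly above the medium control and no visible calnexin, as long as calnexin appears in the lysate. If a CD81 band is absent, confirm that the antibody detects a known positive sample before you discard anything.

These are conventional checks for vesicles and debris, so a pass does not guarantee good sequencing libraries. For the six cultures you describe, the two antibodies you already own will do the job.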